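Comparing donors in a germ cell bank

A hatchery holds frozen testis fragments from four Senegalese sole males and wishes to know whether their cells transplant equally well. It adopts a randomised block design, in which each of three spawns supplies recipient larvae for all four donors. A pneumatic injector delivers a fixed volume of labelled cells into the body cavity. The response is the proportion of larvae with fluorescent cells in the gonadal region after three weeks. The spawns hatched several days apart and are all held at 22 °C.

Each block should be injected when its own larvae reach the onset of metamorphosis. At this stage, about a quarter of recipients can be expected to incorporate cells. Taking the smallest injectable larvae, in the hope of avoiding rejection, typically yields less than half as many, as does waiting until metamorphosis is ending. Blocking cannot recover those lost positives, and with few of them every donor may look poor. A single injection date for all spawns is therefore unsuitable.

Assign each spawn a provisional date 10 days after hatching, and examine it daily as that date nears. Choose larvae of about 5.2 mm that have just begun to transform. Early eye migration is acceptable, whereas complete settlement excludes an animal. Allocate the chosen larvae at random among the donors and an uninjected control group. Three weeks later, calculate incorporation as positive larvae divided by larvae examined, compare donors within spawns, and tabulate survival separately.

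This timing rests on limited evidence, and a pilot on adjacent days can refine it. Fluorescence alone does not demonstrate future production of donor gametes.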